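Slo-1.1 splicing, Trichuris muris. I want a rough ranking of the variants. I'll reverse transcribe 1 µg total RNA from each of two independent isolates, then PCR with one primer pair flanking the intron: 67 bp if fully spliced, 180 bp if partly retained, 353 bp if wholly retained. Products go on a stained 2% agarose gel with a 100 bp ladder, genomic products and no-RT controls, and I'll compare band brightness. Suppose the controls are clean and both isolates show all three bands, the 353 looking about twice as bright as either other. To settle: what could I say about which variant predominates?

If the wholly retained variant were wrongly declared predominant despite clean controls, the likeliest faulty step would be translating brightness into abundance. The controls address genomic contamination and product size, but stain reports DNA mass. Each 353 bp molecule binds about five times as much dye as a 67 bp molecule, in both isolates alike.

Dividing brightness by length gives 2/353 for wholly retained, 1/180 for partly retained and 1/67 for fully spliced. The molar ratio is therefore roughly 1 : 1 : 2.6. This effect is inherent to the stain and large enough to reverse the apparent ranking. Diffusion and weak staining of the smallest band would tend to undercount it further.

The other unseen step is amplification. Short products often amplify more efficiently, and an advantage of only about 3% per cycle over 30 cycles gives roughly 2.5-fold enrichment. That is plausible across these sizes, so even the corrected product ratio need not match the starting RNA.

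The gel supports the presence of all three forms in both isolates, but it does not show that whole retention predominates. The fully spliced product is the most numerous, at roughly two to three times either other product, with the two retained forms about level. It is the best provisional candidate for the leading transcript. A firm ranking in the RNA would need variant-specific qPCR with similarly sized amplicons and standards, or calibration of this PCR with an equimolar mixture of the three templates.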